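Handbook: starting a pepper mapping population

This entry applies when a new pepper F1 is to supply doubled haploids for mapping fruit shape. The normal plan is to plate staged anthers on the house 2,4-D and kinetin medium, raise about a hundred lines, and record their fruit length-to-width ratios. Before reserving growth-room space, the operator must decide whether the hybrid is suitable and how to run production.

1. Also prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This complete recipe gets embryos from some eggplant backcrosses that otherwise only callus, although its value in pepper needs testing.
2. Divide each bud's anthers between the media and handle them identically, since one medium alone could misjudge the hybrid.
3. Score embryos apart from callus at one and two months, because total response can conceal a difference.
4. Verify microspore origin by cytometry and markers. Switch if verified embryos increase; otherwise retain the house medium and try regenerating any callus.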